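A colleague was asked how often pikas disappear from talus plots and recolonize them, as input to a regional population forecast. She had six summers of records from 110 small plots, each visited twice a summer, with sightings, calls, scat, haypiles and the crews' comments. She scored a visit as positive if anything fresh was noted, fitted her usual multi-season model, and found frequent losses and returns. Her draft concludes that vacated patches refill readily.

Review: The forecast should wait, because some of those returns may never have happened. One old haypile judged fresh can create a colonization and then an extinction. So can a neighbor's call placed inside the boundary.

Go back to the comments and grade every observation. Confident sightings and fresh, mucus-bound scat are unambiguous. Other fresh scat, haypiles alone and calls are ambiguous, so scat contributes to both grades. Old sign scores zero.

Keep a binary record per sign and visit, and fit y_s ~ Bernoulli(z·p_s + (1−z)·f_s) by MCMC. Here z is the plot's state that summer, and p_s and f_s are that sign's true and false detection probabilities. Fix f at zero for unambiguous records. They establish z = 1, which lets the model distinguish the two rates. Merely splitting the signs will change little.

Check predictive fit for each sign, then compare turnover against a run with every f at zero. Expect less turnover when errors are allowed. Without known occupancy, that difference shows sensitivity and cannot prove accuracy, so run the forecast both ways.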